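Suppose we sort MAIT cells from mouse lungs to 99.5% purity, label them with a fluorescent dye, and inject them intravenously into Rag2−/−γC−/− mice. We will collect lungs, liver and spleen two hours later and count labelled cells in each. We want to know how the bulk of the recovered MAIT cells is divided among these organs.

A graft's composition depends on what was injected and how much each population has since grown. Let p be the starting fraction of conventional T cells, and let C and M be the fold changes in conventional and MAIT cell numbers. At harvest, the conventional fraction is

f = pC / [pC + (1 − p)M].

Sort purity therefore describes the graft whenever C and M are about equal. Over two weeks in these hosts they are not, and f climbs from under 1% to nearly a tenth. Experiments of that length call for brief, early anti-CD4 plus anti-CD8, which makes conventional cells undetectable while the established graft retains all three MAIT subsets.

Here the harvest comes at two hours, before either population can expand. With C and M both near 1, f stays near p, or 0.5%. So few cells cannot materially change where the bulk of the label is found.

Use the post-sort purity and give no depleting antibodies. Divide each organ's labelled count by the total recovered, and report that distribution.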